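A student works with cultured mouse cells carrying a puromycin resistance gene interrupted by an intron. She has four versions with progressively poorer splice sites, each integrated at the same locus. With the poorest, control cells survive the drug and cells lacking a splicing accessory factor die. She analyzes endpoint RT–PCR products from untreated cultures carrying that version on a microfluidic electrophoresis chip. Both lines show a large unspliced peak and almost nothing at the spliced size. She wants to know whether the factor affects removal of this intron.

Question 1. Do the matching traces show that the factor is dispensable?

They do not. Survival can require less spliced message than the chip assay detects. With the control already near background, even a severe further loss would be hidden.

Question 2. What change would help most?

She should test all four versions in both lines by selection and RT–PCR, then choose separately. The weak version suits drug selection. The chip needs an intermediate version giving a solid spliced peak in controls and a smaller one in the knockout, even if both survive puromycin. She cannot predict which that will be from the splice sites alone. Showing all four connects survival to RNA.

Question 3. How can she check this explanation?

She should run the most efficient version alongside. A clear spliced peak there, together with unspliced RNA from the weak version, shows that detection and expression both work. She can then compare the scarce spliced message by quantitative RT–PCR, using a validated exon-junction primer and normalizing to another transcript from the integrated vector.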